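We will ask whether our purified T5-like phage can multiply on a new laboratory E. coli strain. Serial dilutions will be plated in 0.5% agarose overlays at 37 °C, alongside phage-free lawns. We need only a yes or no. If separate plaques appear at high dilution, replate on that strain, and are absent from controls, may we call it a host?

Review: The readout relies on spread through a fairly stiff gel, which probably restricts movement and can hide weak signals. Agarose can give smaller and fewer plaques than equally dilute agar, and overlays this concentrated can understate titer severalfold. That is why complete counts call for 0.3% agar and a plateau check.

Some plaques may well be lost here too. However, the proposed conclusion rests on those that do appear, and a restrictive gel cannot create a plaque that propagates. Losing even most of them would leave the answer at yes. Use the agarose overlay as written, and on that result report the strain as a host.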